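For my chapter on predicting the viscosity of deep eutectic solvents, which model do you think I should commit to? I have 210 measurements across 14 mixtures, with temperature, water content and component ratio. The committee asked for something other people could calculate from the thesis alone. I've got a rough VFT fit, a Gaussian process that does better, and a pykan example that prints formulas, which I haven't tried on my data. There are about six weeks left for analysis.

I'd commit to VFT, with composition built into its parameters, and keep the Gaussian process as a benchmark. VFT can be calculated from a short coefficient table and behaves sensibly with temperature, while 14 mixtures give a KAN little support for a stable formula.

Fit ln(viscosity) = A + B/(T − T0), with T in kelvin, to all the data together. Start with a shared A, and make B and T0 linear in water mole fraction and component ratio. Sharing A helps because the three parameters are strongly correlated. Add a quadratic water term or separate intercepts for different chemical pairs if the residuals call for them.

Compare models by leaving out one whole mixture at a time. Random splits put points from the same temperature curve on both sides, which may be flattering your Gaussian process. If it still wins clearly, use its trends to find the term VFT is missing. If no global fit is adequate, tabulate VFT parameters per mixture.

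Allow three weeks for fitting and two for validation, leaving one spare. Give pykan two or three days at most, adopting its formula only if it is short, stable across seeds and better on withheld mixtures. Its conversion from network to formula can vary even with a fixed seed, so also rerun the same seed several times, saving each formula and checking it against the network's predictions. In the thesis, include units, valid ranges, a worked example and enough digits to reproduce your predictions.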